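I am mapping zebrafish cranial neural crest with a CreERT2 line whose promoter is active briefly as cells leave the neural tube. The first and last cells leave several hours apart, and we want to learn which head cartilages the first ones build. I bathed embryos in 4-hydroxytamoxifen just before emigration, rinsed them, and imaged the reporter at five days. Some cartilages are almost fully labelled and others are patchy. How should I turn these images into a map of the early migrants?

Hold off on assigning the fully labelled cartilages to the early migrants. Recombination depends on how much Cre each cohort makes as well as on when you add drug. Activity can outlast a rinse, so if the promoter strengthens during emigration, late cells may label best even after an early bath. The more informative measurement is which cartilages lose label first as treatment is delayed.

1. Fix embryos at early and late emigration. Stain them together for the oestrogen receptor domain after equal drug exposure, image them identically, and quantify nuclear intensity in departing crest. A rise predicts a bias towards late cells, though it does not prove the cause.

2. Find the onset of activity using nuclear Cre staining and PCR for the recombined reporter. Test persistence by treating and rinsing before the promoter switches on. Label above vehicle controls gives a lower bound on how long activity lasts. Mouse timings will not transfer to a fish bath.

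3. Collect eggs over a short interval, hold the temperature constant, and stage by somite number.

4. Run the decisive series. Start the same treatment progressively later in separate groups, continuing past the end of emigration.

5. At five days, divide labelled area by total area for each cartilage, and compare cartilages within each larva. Those that lose label while others retain it come from the earlier migrants, even if they were only patchy in your first experiment.

6. To mark those cells directly, look for a driver that the late lineage lacks. Confirm exclusion once the late cartilages have formed.

An even earlier bath is unlikely to solve this, since residual drug acting on weak Cre tends to give sparse label with no assurance of selectivity. Lower concentrations are also unproven as a remedy. Keep in mind that a patchy cartilage may simply have recombined inefficiently.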